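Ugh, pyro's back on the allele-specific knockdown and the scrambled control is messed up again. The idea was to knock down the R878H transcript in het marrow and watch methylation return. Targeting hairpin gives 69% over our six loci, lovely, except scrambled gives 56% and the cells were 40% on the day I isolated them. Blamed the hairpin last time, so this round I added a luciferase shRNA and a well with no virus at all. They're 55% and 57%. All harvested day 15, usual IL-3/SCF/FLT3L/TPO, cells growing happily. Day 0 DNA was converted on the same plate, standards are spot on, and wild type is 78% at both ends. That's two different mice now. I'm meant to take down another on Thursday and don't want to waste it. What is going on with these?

Your scrambled control is fine. R878H/+ cells can partly remethylate on their own in that medium. Scrambled, luciferase and no virus all agree, so two weeks of culture is adding about 16 points by itself. Your hairpin adds another 13 of the 22 left between scrambled and wild type, about 60%, and that is the effect to report and power on. The standards and shared conversion plate argue against a pyro problem.

There are three explanations worth separating, likeliest first:

- The mutant cells really regain methylation. R878H is dominant negative but leaves some DNMT3A activity, and cytokine culture probably keeps the enzyme at high progenitor levels, though that mechanism isn't settled. The rise would then persist within a sorted population.
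- The population changes. Fifteen days in those cytokines favours myeloid and mast cells, which may be more methylated at your loci. Wild type could hide this by already being at its ceiling. Comparing the same sorted population at both ends fixes it.
- Cells without the active mutation take over. This mainly matters if your allele is conditional and recombination was incomplete, in which case you need better induction or genotyped colonies.

Before Thursday, measure the mutant or recombined allele fraction in your leftover day 0 and day 15 DNA. Takeover alone would need a drop from about 50% to 30%, which is easy to see. If you still have cells, stain for Kit, Sca-1, CD11b, Gr-1 and FcεRI, and check allele-specific knockdown in cDNA.

If the allele fraction has fallen, postpone the mouse until you know why. Otherwise, go ahead with sorted lineage-negative, Kit-positive cells in targeting, scrambled and no-virus arms, and expect the controls to rise again. Sample on days 0, 4, 8 and 15, collecting both bulk cells and re-sorted progenitors, gating out FcεRI-positive cells because mast cells also carry Kit. A rise only in bulk points to composition, while a rise in both points to remethylation. Use whichever day best separates targeting from scrambled, since a shorter culture may reduce your rescue along with the drift. Freeze spare marrow viably so the next tweak doesn't cost a mouse.

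If the drift leaves too little room, try PVA-based medium with SCF and TPO alone, or transplant the transduced cells and read methylation in vivo. Controls may rise there too, so keep a time-matched scrambled arm.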